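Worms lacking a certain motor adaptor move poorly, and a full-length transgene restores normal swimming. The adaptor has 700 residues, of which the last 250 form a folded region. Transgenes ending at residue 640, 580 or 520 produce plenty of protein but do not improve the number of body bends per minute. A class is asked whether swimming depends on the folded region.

**1. Do the three failures settle the matter?**

No. Each protein retains an incomplete fold that could disable the whole adaptor, however abundant it is.

**2. Which experiment is missing?**

End the protein at several positions near residue 450, removing the region entirely. Compare swimming in independent lines with null and fully rescued animals.

**3. What would partial rescue by these shorter proteins mean?**

It would show that the remainder can support some swimming alone, and suggest that the leftover fragments interfered. Deleting more can restore function. The region might still matter for other behaviors.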